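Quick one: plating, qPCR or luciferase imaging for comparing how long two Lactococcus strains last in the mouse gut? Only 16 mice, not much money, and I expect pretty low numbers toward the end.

Go with plating. It's cheap, counts only live cells and detects a few hundred CFU per gram. qPCR also picks up dead cells, and imaging loses the signal well before plating does.

Give each strain a different stable resistance marker and gavage about 1e9 CFU. I'd use eight mice per strain across several cages, or dose both strains together if they don't inhibit each other, so each mouse is its own control. Plate weighed fresh pellets on selective GM17 at 30 °C, checking predose feces for background.

Lactococcus usually clears within two or three days, so sample at 4, 8, 12, 24, 48 and 72 hours. For late samples, spread the whole homogenate over several plates, and change cages daily to limit reingestion. Pellets only measure shedding, so to check whether either strain remains inside, plate small intestinal, cecal and colonic contents separately from all mice at the end.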